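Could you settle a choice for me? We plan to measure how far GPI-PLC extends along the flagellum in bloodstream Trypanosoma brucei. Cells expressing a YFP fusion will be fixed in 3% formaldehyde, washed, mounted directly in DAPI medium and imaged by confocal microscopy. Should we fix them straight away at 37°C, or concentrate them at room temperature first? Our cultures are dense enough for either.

You are cross-linking a densely coated cell and then looking for something beneath its coat. Whenever a probe has to reach a target, a covering can make plenty look like none. In these cells, fixation at 37°C abolishes antibody staining of GPI-PLC, probably by linking the variant surface glycoprotein into a barrier, and Triton doesn't restore it. People using antibodies therefore chill and wash first, then fix at 0°C.

That failure requires something to be kept out, though. Your signal comes from YFP, already attached to the protein, and your cells go from washing to mounting without meeting an antibody. A cross-linked coat won't stop light.

So fix straight away at 37°C, which spares the living cells some handling. Then wash, mount and measure as planned.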